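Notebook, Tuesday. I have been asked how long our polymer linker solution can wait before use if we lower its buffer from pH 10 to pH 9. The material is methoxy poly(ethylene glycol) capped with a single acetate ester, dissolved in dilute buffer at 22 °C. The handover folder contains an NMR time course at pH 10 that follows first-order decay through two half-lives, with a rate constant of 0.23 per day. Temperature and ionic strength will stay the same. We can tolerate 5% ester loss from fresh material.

My instinct is to divide the rate by ten, so I should check whether anything here forbids that. The shortcut fails for polymers of 2-(dimethylamino)ethyl acrylate, whose esters sit among many amino groups. Their hydrolysis responds much less to bulk pH than hydroxide concentration suggests. It also slows after a fast start, probably because carboxylates accumulate on the chain. For those I would need separate early and late rates at the storage pH.

This chain has one ester and no amines, and its acetate leaves on cleavage, so no charge builds up beside other esters. The existing curve has a single slope. Both pH values also lie where hydroxide attack dominates for an ordinary ester.

I will therefore scale as usual. The rate constant at pH 9 is 0.23/10 = 0.023 per day, and the time to 5% loss is −ln(0.95)/0.023, or about 2.2 days. I will write 48 hours on the label and check the pH after making up the solution, as I normally would.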